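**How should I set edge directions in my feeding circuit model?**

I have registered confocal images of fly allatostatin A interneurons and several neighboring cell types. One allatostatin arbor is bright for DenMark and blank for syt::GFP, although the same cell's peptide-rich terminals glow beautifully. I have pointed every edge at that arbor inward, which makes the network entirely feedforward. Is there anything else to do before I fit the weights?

**Best answer:** Mark outgoing edges at that arbor as unknown, or you may rule out feedback by construction. Those glowing terminals could simply reflect syt::GFP riding on dense-core peptide vesicles. They do not establish that it detects synapses using small clear vesicles.

Get nsyb::GFP images with an allatostatin counterstain. Peptide-free nsyb::GFP puncta within the DenMark territory would suggest local output, which serial electron microscopy should confirm. This behavior is known from only one cell class, so meanwhile fit models with and without those edges and report which predictions change.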